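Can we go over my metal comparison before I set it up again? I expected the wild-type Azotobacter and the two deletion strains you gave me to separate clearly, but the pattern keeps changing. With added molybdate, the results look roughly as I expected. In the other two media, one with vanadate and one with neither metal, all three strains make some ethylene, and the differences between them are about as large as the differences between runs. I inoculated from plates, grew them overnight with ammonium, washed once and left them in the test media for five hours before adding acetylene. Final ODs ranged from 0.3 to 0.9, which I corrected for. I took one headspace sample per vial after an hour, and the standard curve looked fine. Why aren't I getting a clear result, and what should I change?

The likeliest cause is molybdenum carryover, compounded by too short an induction. Azotobacter stores enough Mo to outlast an overnight culture and one wash, sustaining the Mo enzyme while repressing the alternatives. Your threefold OD range adds scatter, because dividing by OD doesn't correct for differences in oxygen supply or growth phase.

1. Deplete the cells through three or four 1:100 transfers in Mo-free medium with about 10 mM ammonium acetate, starting from PCR-verified colonies.
2. Use plastic flasks soaked overnight in 10% HCl, ultrapure water and your purest sugar and iron. Remove remaining Mo by incubating the medium with Mo-starved cells for an hour, then centrifuging and filtering. Split one batch of medium, adding 1 µM molybdate, 1 µM vanadate or neither, and introduce these in the last preculture.
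3. Wash twice in nitrogen-free medium, since leftover ammonium delays induction, and start everything at OD 0.1 to 0.2.
4. Pilot induction at 5, 12 and 24 hours. Assay once rates level off, at matched ODs near 0.4, concentrating strains that cannot grow.
5. Keep liquid volume, shaking and temperature identical, add 10% acetylene, and sample at 15, 30, 45 and 60 minutes. Compare slopes from three independent cultures, with every strain in each run.
6. Measure ethane too, injecting about 500 µL and checking that you can detect 0.3% relative to ethylene. Ethane suggests Mo-independent activity, though it doesn't identify the protein, whereas ethylene alone could come from a little Mo enzyme.
7. Include uninoculated vials with acetylene and ammonium-repressed cultures. Acetylene often contains ethylene, which could account for a low signal in every strain.

Before the full comparison, run the wild type in vanadate medium using the old and new preparations side by side. Ethane appearing only after depletion points to stored Mo, while its appearance in both at later times points to induction. If neither gives ethane, send the medium for Mo analysis by ICP-MS.

Finally, check which enzymes each strain retains, since a mutant should only separate where its missing enzyme is needed. A. vinelandii has all three systems, but A. chroococcum generally lacks the iron-only one. If one mutant is A. vinelandii lacking vnfDGK and anfDGK, it may match the wild type's ethylene and ethane in vanadate medium even after thorough depletion. It accumulates the Mo enzyme protein, NifDK, which may accept the vanadium cofactor, though that is unproven. Blot for NifDK and VnfK and compare its vanadium-free culture before calling that run a failure.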